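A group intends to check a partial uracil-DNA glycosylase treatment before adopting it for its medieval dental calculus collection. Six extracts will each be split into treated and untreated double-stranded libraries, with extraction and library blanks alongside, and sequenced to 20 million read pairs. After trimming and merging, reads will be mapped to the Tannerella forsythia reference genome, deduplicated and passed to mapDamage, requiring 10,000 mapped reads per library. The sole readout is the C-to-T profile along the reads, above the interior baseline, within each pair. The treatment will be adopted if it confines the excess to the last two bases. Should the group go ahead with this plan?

A treated library with excess C-to-T at only the last two bases could look that way for reasons other than the enzyme. The extract might have had little interior damage to begin with, or the library polymerase might fail to copy uracil. Either would also show in the untreated half of the same extract, so the pairing exposes them. Mapping can discard heavily damaged reads, but both halves face the same reference and pipeline, and this would hardly erase interior damage from just one. Modern contamination would dilute the terminal signal along with the rest rather than sharpen the profile, and the blanks cover laboratory sources. Overtreatment would remove the terminal excess too, which the plot would show directly.

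An apparent failure, with mismatches persisting along the treated reads, could come from differences between medieval strains and the reference, or from related oral bacteria mapping to it. Those mismatches are spread roughly evenly along reads and shared within a pair, so measuring above the interior baseline deals with them. Deaminated methylcytosine becomes thymine and escapes the glycosylase, which matters at CpG sites in human DNA. A bacterial target without that pervasive CpG methylation should be little affected, and any methylation it does carry would err toward rejecting a good treatment.

There could also be too few reads to see anything. However, 10,000 mapped reads is only 0.05 percent of 20 million pairs, and Tannerella forsythia is a common constituent of calculus. At that threshold each position has a couple of thousand cytosines, enough to distinguish damage of several percent from baseline. An extract that falls short is caught by the threshold, and six pairs leave room to lose one. Medieval calculus should usually carry enough deamination to make the contrast visible.

The question is whether the treatment confines damage to the read ends, and the paired profile measures exactly that, with the plausible misleading outcomes either controlled or visible in the data. The group should go ahead as planned.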